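Two days after a course of injections deletes an essential gene, a mouse testis can be full of sperm precursors lacking the protein. Days later, those cells have died, probably without replacement, and you mostly find cells that escaped deletion. Whenever the things we count disappear, a late census understates what happened.

Now take a question about replication.

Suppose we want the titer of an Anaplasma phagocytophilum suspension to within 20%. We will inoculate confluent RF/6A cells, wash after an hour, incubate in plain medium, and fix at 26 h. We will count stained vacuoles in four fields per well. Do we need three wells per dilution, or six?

Here too, the census comes long after the trigger. Each original vacuole corresponds to a cell with the deletion, and emptying removes it from our tally as surely as death would. Six wells would just give a more precise underestimate.

You have to know the timing for this organism. Release starts at about 18 h, removing primary vacuoles and seeding small secondary ones. By 26 h, counts are around fourfold low, although that is no correction factor.

We have an option beyond collecting earlier, because release needs bacterial protein synthesis. Add chloramphenicol to 105 µM in every well at 16 h, and leave it until fixation at 24–26 h. Then choose your replicate number from the scatter among those arrested wells.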